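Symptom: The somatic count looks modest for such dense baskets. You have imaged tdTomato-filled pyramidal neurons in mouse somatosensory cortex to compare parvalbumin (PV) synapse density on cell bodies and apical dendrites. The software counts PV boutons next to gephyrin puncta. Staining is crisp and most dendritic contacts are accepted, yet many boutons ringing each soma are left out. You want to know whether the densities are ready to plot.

**Likely cause:** Some rejected boutons may serve neighboring cells, but about a fifth to a third of real somatic PV synapses show no gephyrin, against roughly a tenth on dendrites. Requiring it depresses the soma-to-dendrite ratio. Neither sharper imaging nor a gephyrin intrabody cures this.

**Fix:** Restain to include synapsin and GABA-A receptor α1. Count synapsin-positive PV boutons that touch the fill and appose α1 on its surface in 3D, starting with an edge-to-edge gap no greater than 0.15 µm. Keep them whether or not gephyrin is present. Set thresholds against background, vary them, and report both total and receptor-confirmed contacts per cell and compartment.

**Verification:** Shift the α1 channel to estimate accidental appositions. Measure detection separately for soma and dendrites, using synapses identified independently, ideally by electron microscopy. For each compartment, calculate:

corrected count = (confirmed contacts − false positives)/detection rate.

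**Caution:** The approximate losses above come from limited evidence, so measure your own. The α1 stain may also miss synapses, and γ2 is worth considering where subunit composition varies.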